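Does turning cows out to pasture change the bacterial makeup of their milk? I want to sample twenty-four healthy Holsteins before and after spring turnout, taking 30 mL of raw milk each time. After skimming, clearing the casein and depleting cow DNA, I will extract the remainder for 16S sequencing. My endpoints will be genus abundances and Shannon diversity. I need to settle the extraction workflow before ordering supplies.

My order needs three enzymes as well as the PowerFood kit. Relying on beads alone would give comparable amplicon but lower diversity and smaller staphylococcal and streptococcal fractions than digestion, heating and shorter beating combined.

I'll copy that workflow whole. Once the DNase is inactivated, each 100 µL suspension gets 450 µL MBL, 100 U mutanolysin and 1 µL lysozyme (I'll log whether I interpret its 25 µg/mL as stock or final). After 30 minutes at 37 °C, it gets 10 µL proteinase K at 12.5 mg/mL and 30 minutes at 55 °C, both incubations at 350 rpm. Next come 10 minutes at 70 °C, four half-minute beatings at 6.5 m/s, and the column.

Other labs' results are mixed, so I'll first run otherwise identical triplicates with and without enzymes, on spare milk and an intact-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium. More force needn't mean more accuracy, so digested mock also gets a trial at 4 m/s for 10 seconds. I'll use the setting closest to its known composition for both sampling rounds, with enzymes unless they barely help or make things worse.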